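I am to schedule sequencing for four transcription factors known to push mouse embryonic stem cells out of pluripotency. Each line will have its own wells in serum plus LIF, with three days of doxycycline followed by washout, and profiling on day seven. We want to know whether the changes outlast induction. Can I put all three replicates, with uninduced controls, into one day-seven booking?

One distant endpoint makes me pause, since early effects can fade before they are measured. Silenced yeast chromatin, for instance, blocks an induced polymerase well at first but looks leaky after prolonged exposure. In pooled discovery screens of my cells, strong factors act within a day and their cells are then crowded out, so a late harvest misses hits.

That trap depends on using a late sample to infer an early response. My question is what remains after the inducer is gone, and these factors' activity is already known. Withdrawal followed by day-seven profiling is the appropriate commitment test. I'll make the single booking, wash out on day three, and compare each line's three replicates with its uninduced controls.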